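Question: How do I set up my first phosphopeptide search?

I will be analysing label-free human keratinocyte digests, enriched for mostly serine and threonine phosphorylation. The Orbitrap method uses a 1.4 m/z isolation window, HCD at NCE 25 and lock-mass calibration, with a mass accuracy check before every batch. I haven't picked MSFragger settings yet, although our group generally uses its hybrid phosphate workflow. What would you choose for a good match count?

Best answer: Mass drift is the familiar concern, and your calibration checks deal with it.

A hybrid search allows for a modification both staying on and coming off. That becomes costly when measurement removes most of it, probably because unhelpful intact candidates raise the score threshold. This is the position around NCE 35, where searching only labile offsets gains about 15% in label-free matches.

You are fragmenting at NCE 25, where more phosphate survives and the two approaches perform about equally. Use your group's workflow, with 79.96633 on S, T and Y as both a variable modification and a labile offset, and up to three phosphates in total. Validate with Percolator, filter to 1% FDR, and localize sites as you normally would.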